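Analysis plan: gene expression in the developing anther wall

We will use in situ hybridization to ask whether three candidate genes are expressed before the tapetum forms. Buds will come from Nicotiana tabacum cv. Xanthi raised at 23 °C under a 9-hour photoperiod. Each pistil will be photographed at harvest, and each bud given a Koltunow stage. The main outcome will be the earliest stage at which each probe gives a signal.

Anther stage will be read from a stained section adjacent to each hybridized section. Under these conditions Xanthi forms its inner tapetum before the carpel tips fuse, so a stage −6 pistil can accompany stage −5 anthers. Staging from photographs could therefore make a gene seem active before the tapetum exists.

A scorer who has not seen the probe signal will record carpel fusion, inner tapetum and outer tapetum as separate variables. We will conclude that expression precedes the tapetum only where the labelled anther itself lacks both layers.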